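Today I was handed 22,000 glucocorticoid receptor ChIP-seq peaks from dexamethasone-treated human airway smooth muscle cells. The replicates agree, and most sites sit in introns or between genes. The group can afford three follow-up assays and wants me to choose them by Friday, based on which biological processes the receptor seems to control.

Above all, I must give every distal peak a gene: its linked targets where there is evidence, and the nearest start site otherwise. My shortlist will come from gene set enrichment, and proximity alone misses enhancers that reach past their neighbors. Keeping only linked peaks feels rigorous, but the catalogs are so patchy that I would throw away real signal and lose the advantage.

Peaks within 5 kb of a start site can go straight to the closest gene. For the others, I'll pool DNase sites and CAGE enhancers across cell types and cut out the promoter windows. I'll leave their widths alone, since padding to 1 kb hurts much more often than it helps. Each enhancer gets every target supported by direct ChIA-PET contact, CAGE correlation or DNase correlation. Nearest-gene assignment then fills the rest of the genome.

Genes will own unequal amounts of sequence, so I'll test with Poly-Enrich and choose assays from processes at FDR < 0.05. With promoters included, I expect a modest gain. Any single target we pursue needs stricter evidence from airway muscle.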